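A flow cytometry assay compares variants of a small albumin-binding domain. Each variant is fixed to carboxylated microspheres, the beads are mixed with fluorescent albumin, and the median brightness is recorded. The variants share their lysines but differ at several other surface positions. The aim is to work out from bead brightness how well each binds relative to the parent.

The customary approach couples equal inputs with EDC/sulfo-NHS and compares brightness, which confounds binding with attachment. To see why, approximate the background-corrected signal as

S = c × N × f × θ,

where c is an instrument factor, N is the protein per bead, f is the fraction with an accessible binding face, and θ is the occupancy of those faces. Dividing variant v by parent p gives

Sv/Sp = (Nv/Np) × (fv/fp) × (θv/θp).

The ratio isolates binding only if N × f matches. Shared lysines cannot guarantee that, since other residues probably influence lysine reactivity and the approach to a negatively charged surface. S can therefore vanish with affinity unchanged, and raising the input does not control f.

To equalize f, place one biotinylated Avi-tag at the same terminus of every protein, away from the binding face. To equalize N, remove free biotin, load equal molar amounts onto one streptavidin bead lot, and verify the loading.

This mechanism is inferred from limited liposome evidence, so check dim variants by SPR with uncoupled protein before calling them weak.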